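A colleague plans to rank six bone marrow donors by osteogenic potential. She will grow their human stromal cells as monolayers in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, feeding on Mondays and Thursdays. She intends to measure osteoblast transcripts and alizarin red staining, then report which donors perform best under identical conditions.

Identical recipes won't give identical exposure. Phosphate release from β-glycerophosphate varies with donor and differentiation stage and restarts at every feed, while osteoblast markers shift with dose. Substituting 3 mM sodium phosphate, pH 7.4, steadies it. Labs report mixed results, so she should track medium phosphate around feeds and measure calcium and phosphate colorimetrically in acid-extracted layers. A molar ratio well below 1.63 flags what alizarin misses. She could then write "probable precipitation", but "proven precipitation" would overreach, as would promising closer agreement between donors. She should switch before ranking anyone.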